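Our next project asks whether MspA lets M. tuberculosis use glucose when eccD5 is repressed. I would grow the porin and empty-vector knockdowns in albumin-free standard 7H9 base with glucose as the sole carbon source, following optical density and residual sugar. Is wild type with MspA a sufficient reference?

No. On glycerol, that control grows normally while the porin knockdown lags even unrepressed, because 7H9's zinc and copper each inhibit it. Iron does not. Check whether this carries over to glucose. With matched antibiotics, grow both unrepressed knockdowns on glucose in standard base and in base made without zinc, copper, ferric ammonium citrate and sodium citrate. Removing copper alone could hide the answer. If the porin strain keeps up in standard base, keep it, revisiting metals should rescue be partial. If it falls behind only there, measure glucose use with both zinc and copper omitted.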